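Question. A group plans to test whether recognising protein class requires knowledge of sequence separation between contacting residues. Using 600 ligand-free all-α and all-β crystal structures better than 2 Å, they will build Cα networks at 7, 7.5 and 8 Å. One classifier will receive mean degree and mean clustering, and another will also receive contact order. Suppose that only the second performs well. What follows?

Model answer. The comparison varies the descriptors while holding the connection threshold within one small band. Agreement across neighbouring settings can look like robustness, although all of them may erase the same distinction. A richer descriptor can then appear essential simply because it compensates for the setting.

All three cutoffs lie where the classes' averages overlap, probably because both helices and sheets are rich in triangles at those distances. The result would show that contact order helps at 7–8 Å. Claiming that sequence separation is required would overstate its importance and underrate the two averages.

The overlap is mainly due to the cutoff, since degree and clustering alone distinguish the classes near 5.5 Å. That window is easily missed, opening below about 6 Å and vanishing by 5.0 Å. The group should repeat the comparison from 5.0 to 8.5 Å, sampling 5–6 Å closely and retaining sequence neighbours. Each classifier should get its own cutoff, chosen on training data, before their per-class accuracies are compared on held-out families.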